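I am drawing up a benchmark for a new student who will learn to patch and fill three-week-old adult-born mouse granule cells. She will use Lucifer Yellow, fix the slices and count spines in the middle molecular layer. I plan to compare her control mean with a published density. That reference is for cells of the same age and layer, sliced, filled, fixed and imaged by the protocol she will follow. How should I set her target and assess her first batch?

Use the published density as it stands, together with its spread.

A benchmark misleads for these cells when it comes from perfusion-fixed, GFP-labeled tissue and is applied to slice fills. Filled cells at three weeks show a little over half that density, which can make competent work look poor. Your reference comes from filled cells of the same age, prepared and imaged just as hers will be. Any effect of the preparation is already included in the number, and scaling it down would count that effect twice and set the bar too low.

Assess her in the ordinary way. Have her follow the reference's rules for choosing segments and scoring protrusions, and collect cells from several mice. Divide spine number by dendritic length, average within each animal, and compare her mean and its uncertainty with the published value. An experienced colleague can recount a few coded stacks to check her scoring. Should her counts fall well short, review cell health, filling and imaging as you normally would.

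Set her target at the unscaled published value.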